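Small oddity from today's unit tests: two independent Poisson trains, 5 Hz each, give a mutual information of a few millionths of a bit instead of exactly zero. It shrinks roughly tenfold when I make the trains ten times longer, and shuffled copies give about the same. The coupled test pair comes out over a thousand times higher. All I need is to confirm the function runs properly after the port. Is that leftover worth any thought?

No, that leftover is the expected finite-sample bias, and your function is behaving properly. Mutual information estimated from counts cannot be negative, so chance fluctuations always leave it slightly above zero. For two independent binary trains, the average is about 1/(2N ln 2) bits, where N is the number of bins, or roughly 3.6 millionths of a bit for 200,000 bins. That explains both the tenfold drop with longer trains and the matching shuffles.

Fix the random seed, give the independent test a tolerance of about 20 times that expected bias, and require the coupled pair to stay well above it. Then you can call the port done.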